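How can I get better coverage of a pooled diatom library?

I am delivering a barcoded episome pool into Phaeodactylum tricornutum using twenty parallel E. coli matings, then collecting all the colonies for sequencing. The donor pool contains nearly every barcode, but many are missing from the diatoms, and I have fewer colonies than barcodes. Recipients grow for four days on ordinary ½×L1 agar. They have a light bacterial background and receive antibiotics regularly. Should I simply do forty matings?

Add 5% LB to the ½×L1 agar on which the recipients spend those four days. Expect around double the exconjugants from the same number of diatoms, so twenty matings could do the work of forty. Each growth plate should also supply about twice the cells. Scaling up your present routine would only repeat an inefficient mating more often.

A litre takes 10 g agar autoclaved in 450 mL water, with 500 mL sterile L1 and 50 mL LB added at 50°C. Grow the lawns in the light at 18°C and adjust the harvest to 5 × 10⁸ cells/mL.

People tend to withhold LB for fear of feeding resident bacteria, but the gain survives a light background like yours. Examine the lawns under a microscope before harvesting. If they are overrun, clean up the stock and reassess both media.

For a library, also consider recovering for only one day. Two days give about triple the colonies, but some may be siblings that add no barcodes.

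The LB effect has had limited testing, so confirm it with density-matched matings from both agars before committing your pool.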